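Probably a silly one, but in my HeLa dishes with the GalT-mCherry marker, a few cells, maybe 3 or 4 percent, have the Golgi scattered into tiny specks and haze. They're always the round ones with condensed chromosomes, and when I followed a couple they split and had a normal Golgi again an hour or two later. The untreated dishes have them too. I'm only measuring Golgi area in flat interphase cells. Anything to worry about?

No, that's normal mitotic Golgi breakdown. The ribbon fragments into small clusters and a haze of vesicles as cells enter mitosis, then reassembles in the daughters, just as you saw. Three or four percent is also an ordinary mitotic fraction for HeLa.

Carry on with your flat interphase cells, using the same exclusion rule in every dish. Base it on cell shape and chromatin rather than Golgi appearance, so you don't discard real fragmentation caused by a treatment. I'd also leave out small, freshly divided pairs, which can look flat while their Golgi is still reassembling.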